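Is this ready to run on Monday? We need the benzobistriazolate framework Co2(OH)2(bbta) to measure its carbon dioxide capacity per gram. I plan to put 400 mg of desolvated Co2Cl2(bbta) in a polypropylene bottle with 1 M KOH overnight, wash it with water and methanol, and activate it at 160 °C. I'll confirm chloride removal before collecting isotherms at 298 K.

I would change one thing first. You are driving a conversion with an aggressive reagent, with nothing milder for comparison. Past some point, harder driving often lowers the useful yield by opening other reactions or spoiling structure. Certain peptide fibres that harden under light show this: acidifying them to force assembly can weaken the hardening, probably because they pack wrongly.

Your push comes from concentrated hydroxide, which can yield Co(OH)2 along with the exchanged framework, probably by removing cobalt from the linker. A chloride test would miss this. Nonporous material adds weight with little uptake, so you would underestimate the capacity.

Use a large excess of weak base. Aqueous ammonia at 1 M holds only about 4 mM hydroxide, and makes more as it is used. Give your batch three 24-hour soaks at room temperature, each in 400 mL of fresh solution. Follow with three daily changes of water, a methanol rinse and your activation.

Not every laboratory has trouble with KOH, so treat a small portion your way and compare the two. Look for Co(OH)2 in the powder patterns, and for a BET area near 1470 m²/g, before you trust an isotherm.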